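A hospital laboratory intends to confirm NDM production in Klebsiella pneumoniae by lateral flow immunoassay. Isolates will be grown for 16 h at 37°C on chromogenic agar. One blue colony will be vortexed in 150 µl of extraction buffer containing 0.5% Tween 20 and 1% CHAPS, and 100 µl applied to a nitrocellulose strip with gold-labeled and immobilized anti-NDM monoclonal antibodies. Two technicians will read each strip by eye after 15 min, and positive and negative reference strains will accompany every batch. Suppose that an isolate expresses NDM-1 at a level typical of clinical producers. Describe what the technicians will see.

If this isolate were misread while both reference strains behaved correctly, the fault would have to lie in something particular to its colony or extract, since the controls already check the antibodies, buffer and flow.

One candidate is the blue pigment, especially if the reference strains were grown on another medium. To hide a line, it would have to darken the membrane substantially, and to mimic one, it would have to collect precisely at the capture antibodies. The coloured product of a chromogenic substrate is largely insoluble, and only one colony's worth is dispersed in 150 µl. Most should stay with the debris in the sample pad. Any that travels has no particular affinity for the test line and would give a faint, diffuse blue tint, readily distinguished from a sharp red gold band. Interference is therefore unlikely.

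The other candidate is poor extraction from a heavily encapsulated Klebsiella, which a less mucoid control would not reveal. NDM-1 is a lipoprotein anchored in the outer membrane, so it must be released to migrate. However, CHAPS and Tween 20 are suited to solubilising such proteins, and complete lysis is unnecessary. An overnight colony contains roughly ten million to a hundred million cells or more. At a rough thousand or more enzyme molecules per cell, that gives nanogram quantities or above, while such strips typically detect fractions of a nanogram to around a nanogram. Extraction would need to be unusually poor to erase the signal from a typical producer, and an extract too viscous to run would also compromise the control line.

Both technicians should therefore see two pink-red bands at 15 minutes, a clear NDM test line and the control line, on an essentially pale membrane. The positive reference will look the same, the negative will show only the control line, and the isolate will correctly be reported as NDM positive.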